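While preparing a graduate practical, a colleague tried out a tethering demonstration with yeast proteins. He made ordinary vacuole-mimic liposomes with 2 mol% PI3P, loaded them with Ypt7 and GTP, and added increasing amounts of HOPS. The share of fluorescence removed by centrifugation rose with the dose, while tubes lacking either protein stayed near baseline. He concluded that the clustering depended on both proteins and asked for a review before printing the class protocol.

Tethering data reflect the lipids as well as the proteins, to a degree that depends on the complex. Yeast CORVET can seem dead on ordinary liposomes because it requires roughly 10 mol% PI3P within a complete dilinoleoyl vacuole mimic. This demonstration uses HOPS, which does not share that requirement, so 2 mol% is appropriate. The dose response and both omission controls support his conclusion. He should print the protocol unchanged and have students score each tube as one minus the fraction of fluorescence left in the supernatant.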